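When two different traits can raise the same score, the score alone cannot say which one a group possesses.

Psychologists often count choices of the less valuable of two options as exploration. Once the rewards are swapped, however, that option is usually the former favourite. People with persistent habits keep choosing it, and are scored as adventurous without exploring any more than others do.

Pharmacologists may expect LysoTracker Deep Red to report stress in tumour spheroids. Yet untreated spheroids give greater total fluorescence than drugged ones, because they contain more living tissue to stain. Habit and bulk each add to a number intended to measure something else.

Exercise

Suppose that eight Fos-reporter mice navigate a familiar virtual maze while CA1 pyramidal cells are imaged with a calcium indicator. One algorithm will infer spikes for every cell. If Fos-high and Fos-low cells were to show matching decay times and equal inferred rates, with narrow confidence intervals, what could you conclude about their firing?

Solution

The groups are compared on a calculated quantity with more than one ingredient. Firing is the intended one, as exploration and stress were above. The unintended one is fluorescence per spike, which flatters whichever group has more of it. Such an advantage can erase a true difference as easily as invent a false one, so "the groups fire equally" does not follow.

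The direction has to be learned by measurement. In slices, Fos-induced CA1 cells give smaller transients for the same spikes, despite similar kinetics and intrinsic electrophysiology. Matching decays are thus no reassurance, and narrow intervals leave the bias untouched. The evidence is limited and the mechanism unknown, so undercounting in behaving mice is a working expectation.

Report that inferred rates were similar, and that Fos-high cells may truly fire more or in a different pattern. To estimate the difference, image both types during current-clamp stimulation and find g, integrated signal per spike in Fos-high cells divided by that in Fos-low cells. With roughly linear responses, divide the ratio of integrated signals per second by g. Equal signals and a purely illustrative g of 0.8 would imply 25% more spikes.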